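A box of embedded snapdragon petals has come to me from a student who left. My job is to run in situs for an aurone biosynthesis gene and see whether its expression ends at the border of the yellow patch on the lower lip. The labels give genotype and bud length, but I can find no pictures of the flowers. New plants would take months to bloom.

These blocks may hold their own record of the patch. Yellow aurone can survive fixation and embedding, then wash away during dewaxing and in situ processing, so going straight into xylene would destroy my reference. I will inspect an unstained section with the wax still on. If the border is distinct, I will photograph every section that way, check the images, hybridize, and overlay new images of the same fields using anatomical landmarks. Retention is not guaranteed, but I will only sow replacements if the yellow is absent or blurred.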